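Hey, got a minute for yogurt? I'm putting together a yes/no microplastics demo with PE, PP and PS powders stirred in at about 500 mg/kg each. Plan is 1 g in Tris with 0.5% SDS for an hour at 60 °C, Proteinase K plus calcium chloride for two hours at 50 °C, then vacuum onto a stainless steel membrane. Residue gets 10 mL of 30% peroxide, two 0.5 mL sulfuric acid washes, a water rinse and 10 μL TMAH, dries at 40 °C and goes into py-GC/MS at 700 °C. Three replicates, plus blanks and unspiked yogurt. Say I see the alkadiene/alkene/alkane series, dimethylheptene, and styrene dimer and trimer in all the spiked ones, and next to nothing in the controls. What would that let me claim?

I'll start with how much plastic there is. One gram at 500 mg/kg holds 0.5 mg of each polymer, while py-GC/MS typically detects around a microgram or less, so even 90% loss leaves plenty. If the grains are roughly 100 μm across, that is about a thousand of each, so a stirred aliquot is unlikely to miss them. These polymers should also largely survive the mild heating, peroxide and brief acid washes.

My main question is fat, because it pyrolyses to alkenes and alkanes that can mimic PE. Whole-milk yogurt brings roughly 30 mg per gram, sixty times the PE, and Proteinase K won't digest it. The TMAH, if about 25%, supplies roughly 30 μmol against 100 μmol of starting fatty acids, so I'm relying on the detergent, filtration and washes to remove most of the fat first. A few percent remaining would rival the PE by mass. But the unspiked yogurt has the same fat and treatment and gives next to nothing, so this interference is too small to explain the result. Protein can give styrene monomer, but the dimer and trimer are good evidence of PS, and dimethylheptene points to PP.

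I also wonder about overload, since up to 1.5 mg of total polymer is a lot for a capillary column. That could distort peaks and cause carryover, so I'd use a high split and put blanks after spiked samples. It would matter for quantification, but recognisable markers with clean controls still answer a yes/no question.

I'd claim that the procedure detects and distinguishes PE, PP and PS added together to this yogurt at about 500 mg/kg each, in all three replicates, with negligible background. That is a sound demo. It doesn't establish recovery, a detection limit or performance at trace levels, or show that the unspiked yogurt is plastic-free.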